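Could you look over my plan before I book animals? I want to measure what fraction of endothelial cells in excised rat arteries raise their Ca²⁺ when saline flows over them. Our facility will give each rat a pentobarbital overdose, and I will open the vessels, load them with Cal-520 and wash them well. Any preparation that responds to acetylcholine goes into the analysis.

Ask the facility to use CO₂ instead. Some pentobarbital formulations can nearly abolish flow-evoked Ca²⁺ signals despite washing, while applied acetylcholine still works, so your inclusion test would accept silenced arteries. Pentoject can do this, whereas Euthatal appears not to. The evidence is limited to rat carotids from one laboratory, so treat other products as untested. If you must use a barbiturate, first compare that exact product with CO₂ in a few rats, using flow without any agonist. Adopt it only if nearly all cells respond after both methods.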